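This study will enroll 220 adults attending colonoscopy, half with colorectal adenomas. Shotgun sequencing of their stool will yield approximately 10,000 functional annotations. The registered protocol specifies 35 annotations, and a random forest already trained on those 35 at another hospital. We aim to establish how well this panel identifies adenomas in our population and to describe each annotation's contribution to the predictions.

Panel membership was fixed before enrollment, so no ranking calculated here can add or remove an annotation.

The importance metric becomes a concern when a panel is discovered by intersecting knee-point selections across splits. There, SHAP can leave fewer unanimous features than Gini averaged over about 20 forests, despite comparable accuracy. Results differ among laboratories, and anyone building a panel should check both on shared splits. Repeated pruning can also shed informative features when groups separate easily. Our study performs neither selection nor pruning, so standard external validation applies.

We will process reads as the originating hospital did and apply the existing forest once to every participant, with analysts blinded to diagnosis. We will report AUC with a 95% bootstrap confidence interval and display the ROC curve. Contributions will be summarized as mean absolute SHAP values for all 35 annotations, with a note that correlated inputs can share credit. The full panel will be reported regardless of rank, and the model will not be retuned.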